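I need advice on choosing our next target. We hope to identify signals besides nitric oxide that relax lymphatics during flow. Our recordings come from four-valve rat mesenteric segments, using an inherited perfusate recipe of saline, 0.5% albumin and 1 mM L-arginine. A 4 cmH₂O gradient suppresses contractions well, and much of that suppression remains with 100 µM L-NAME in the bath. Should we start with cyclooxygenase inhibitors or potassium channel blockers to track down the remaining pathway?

Hold off on both, because you have not yet shown that another pathway exists. The arginine in your perfusate competes with L-NAME and often defeats that dose, so the remaining suppression could still be due to nitric oxide.

Simply removing arginine will probably leave you nothing to study. Without it, healthy segments with three or four valves rarely respond at up to 4 cmH₂O, apparently because their resistance limits shear. You need a preparation that responds unaided.

1. Dissect fresh two-valve segments, and fill them and all the lines with arginine-free 0.5% albumin saline. Most should respond, with frequency falling by roughly half.
2. Cannulate with resistance-matched pipettes whose tips are about 100 µm across externally. Give them 45–60 minutes at 3 cmH₂O and 37°C, and record under albumin-free superfusion.
3. Step the inlet and outlet through 3/3, 4/2 and 5/1 cmH₂O, spending two minutes at each.
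4. Restore 3/3 and wait up to ten minutes. Reject vessels that stay below 75% of baseline amplitude.
5. Add 100 µM L-NAME to the bath for 20–30 minutes, take a new baseline and repeat the steps. Avoid 1 mM, which erodes contractions by itself and could be mistaken for flow inhibition.
6. If a vessel does not respond in the first run, check it with 1–10 µM acetylcholine before any L-NAME. A frequency drop of about 30% suggests that the endothelium works, so look next at whether your pipettes are restricting flow.

If L-NAME removes the response in these vessels, you have little reason to screen other blockers. If inhibition reproducibly survives, the search becomes worthwhile, and you should run it in this same preparation. Report your existing recordings as arginine-enhanced responses.

The length effect rests on a small evidence base and its shear explanation is inferred, so confirm that short segments respond in your hands before committing animals.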